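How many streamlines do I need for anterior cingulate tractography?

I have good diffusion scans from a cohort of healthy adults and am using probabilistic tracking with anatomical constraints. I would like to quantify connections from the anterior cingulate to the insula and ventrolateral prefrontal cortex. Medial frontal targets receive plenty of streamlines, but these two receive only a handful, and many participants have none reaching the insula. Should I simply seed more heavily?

More seeds will mostly resample the same bias. Your pathways run sideways through large anterior–posterior bundles, which dominate the orientation distributions and pull streamlines off course. View the deep frontal white matter between seed and targets. If it points mainly front to back, change the weights there.

Make a template mask of that crossing, keeping only well-aligned white matter. Register everyone, including their orientations, and evaluate amplitudes along a few hundred shared directions. For each voxel and direction, find the standard deviation across participants. **Divide each person's amplitude by that standard deviation**, within the mask in native space. Weak directions that are consistent between people gain influence. Flooring tiny deviations and restoring voxel totals are reasonable, though untested, precautions. Now track with your previous settings.

Look for routes that match macaque tracing, including the backward turn through the extreme capsule. If every frontal target gains equally, you have probably just flattened the distributions.

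Evidence for this is limited, and it has not been tested with multi-tissue constrained spherical deconvolution, so show results before and after.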